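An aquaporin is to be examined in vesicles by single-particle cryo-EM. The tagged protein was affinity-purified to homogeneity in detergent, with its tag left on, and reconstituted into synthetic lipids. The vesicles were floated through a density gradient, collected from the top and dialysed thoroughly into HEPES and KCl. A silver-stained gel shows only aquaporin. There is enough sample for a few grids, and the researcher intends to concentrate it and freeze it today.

Question 1. When is concentrating and freezing vesicles directly a poor choice?

Answer. It is risky when vesicles from broken cells have just been released from affinity resin. Protease, cellular proteins and small fragments can remain despite washing, and probably obscure the signal. A spin filter enriches any that exceed its cutoff. Such an eluate should go over a size-exclusion column, with the void peak used for grids.

Question 2. Does that concern apply to the aquaporin sample?

Answer. It does not, because these vesicles were assembled from purified protein and synthetic lipid. No lysate or release protease accompanied them, and flotation has already left unincorporated protein behind. Another separation would spend scarce sample on a source of background that is absent.

Question 3. How should the researcher proceed?

Answer. She should concentrate and freeze as intended. She can place 2.5 µl on each glow-discharged grid at 4 °C and full humidity, try blots of 2–5 seconds, and plunge into liquid ethane. Ordinary screening for thin ice and well-spread vesicles will identify the grid to collect from.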